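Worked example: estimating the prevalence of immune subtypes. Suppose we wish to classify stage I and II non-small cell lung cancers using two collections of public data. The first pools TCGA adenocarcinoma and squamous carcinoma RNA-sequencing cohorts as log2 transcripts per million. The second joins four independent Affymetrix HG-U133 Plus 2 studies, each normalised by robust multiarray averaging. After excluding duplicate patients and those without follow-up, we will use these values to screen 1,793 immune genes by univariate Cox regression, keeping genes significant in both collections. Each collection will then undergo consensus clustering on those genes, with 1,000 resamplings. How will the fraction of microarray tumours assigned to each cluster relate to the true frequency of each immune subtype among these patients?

Let's start with what consensus clustering needs. It works on samples measured on a common scale, so that distances between them reflect biology. Robust multiarray averaging provides a common intensity distribution and probe model for arrays processed together. Here we have four studies normalised separately, each with its own reference distribution, tissue handling, labelling and scanning. Using the same chip does not remove those gene-specific offsets, and no later step corrects them.

Are they large enough to matter? Between studies, we can expect rough offsets of several tenths to more than one log2 unit across many genes. That rivals immune subtype differences, and the offsets accumulate across the genes in our distance calculation. The Cox screen does not protect us, because a truly prognostic gene still carries its study offset, even if it is also significant in TCGA. Nor do 1,000 resamplings help, since every resample contains the same offsets. A split by study can look exceptionally stable.

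We also need to consider histology. Adenocarcinoma and squamous carcinoma differ in many genes on a broad immune list, so TCGA may partly split along that line, while differing histological mixtures could reinforce the separation of the array studies. Similar cluster proportions in the two collections would therefore offer little reassurance.

So we should expect the microarray clusters to follow study of origin to a substantial degree, with their fractions largely reflecting the sizes of individual studies or groups of studies. We cannot read them as immune subtype frequencies. We should first tabulate cluster against study and histology, then renormalise the raw arrays together and adjust for study, for example with ComBat while preserving histology, because joint normalisation alone is insufficient. We would repeat the Cox screen stratified by study and recluster, reporting prevalence only for subtypes that also appear within individual studies and are not simply histological classes.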